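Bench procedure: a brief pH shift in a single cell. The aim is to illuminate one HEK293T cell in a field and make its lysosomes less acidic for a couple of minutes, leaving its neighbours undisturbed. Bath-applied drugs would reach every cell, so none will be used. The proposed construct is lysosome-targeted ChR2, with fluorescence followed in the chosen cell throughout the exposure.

1. Choose the lysosomal chloride pump NpHR3.0 in place of ChR2. In HEK293T cells whose V-ATPase is working, the proton-conducting ChR2 lowers lysosomal pH within minutes, whereas NpHR3.0 raises it.
2. Express the mCherry-tagged pump together with lysosomal pHluorin, which reports higher pH by getting brighter.
3. Aim 594 nm light at the chosen cell to run the pump, and monitor at 488 nm for three minutes.
4. Repeat the exact exposure on tag-only cells, because light alone can alter fluorescence. Accept the shift when the pump cells brighten more.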